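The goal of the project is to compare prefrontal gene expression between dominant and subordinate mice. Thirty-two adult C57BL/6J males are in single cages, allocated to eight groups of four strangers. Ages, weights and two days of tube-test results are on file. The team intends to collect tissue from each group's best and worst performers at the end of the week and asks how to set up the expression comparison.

Before collecting any tissue, have every pair meet in both of its members' home cages. The need for this follows from how the labels enter the comparison.

Suppose a gene truly differs by D between dominant and subordinate animals. If a fraction q of the label pairs are swapped, the expected difference becomes (1−q)D − qD, or (1−2q)D. Random labels erase it, and if no hierarchy has formed, there may be no difference to find. Isolated strangers who meet only in the tube tend to keep reversing outcomes over a week, probably for lack of territorial interaction. Deeper sequencing cannot repair that.

1. Confirm that groupmates come from different litters and are within two weeks of age and about two grams. Keep them singly housed for five to seven days beforehand and throughout.
2. Stage each group's twelve resident-intruder encounters over about six days, allowing 30 to 60 minutes each under dim red light.
3. Total each opponent's time spent fleeing, avoiding, curling up and fending upright. For totals A and B, a higher A/(A+B) predicts a lower rank for the first animal. Raw durations predict less well, and attacks and weight should not supply labels.
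4. Hold tube tournaments for at least seven days, with two round robins a day in opposite orders.
5. Follow Elo ratings, which move most after upsets. Score stability between round robins from zero, when every rank changes, to one, when none does. Count each pair's consecutive repeats up to four, returning to zero at a reversal. Compare both scores with simulated random contests.
6. Collect tissue only after ranks have held for at least four round robins, and compare top with bottom within groups. Inspect the bottom animal separately, since he may be less steady than the top one.

The support comes from one laboratory, and others report mixed results. Confirm that your groups settle before paying for sequencing.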